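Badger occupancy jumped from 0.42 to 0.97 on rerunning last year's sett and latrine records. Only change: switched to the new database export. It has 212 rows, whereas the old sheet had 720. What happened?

Almost certainly the export has dropped the visits where nothing was found. If 720 was every visit and 212 is just the positives, the model sees badgers at every site and pushes occupancy towards one.

Count the positive rows in the old sheet, then compare the number of sites and zeros in each file. The possibilities, likeliest first, are:

1. The export lists only detections. You will find about 212 positives in the old sheet and no zeros in the new one. Re-export with nil returns included, or join the records onto the full visit log and fill in zeros.
2. Empty visits are stored as blanks and removed by a filter or your import. Check whether the raw file or database view has more than 212 rows, and recode completed blank visits as zero.
3. The export has one row per sett or latrine, or merges visits. Site and date combinations will repeat, or dates will be missing. Rebuild it as one row per site visit, again using the log.

Only give zeros to visits that actually happened, leaving missed ones as NA. The repaired data should return 0.42, and if they don't, an anti-join on site and date will show which rows differ. Keep using the old sheet until then, and tell the database manager, since other species' exports may be affected too.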